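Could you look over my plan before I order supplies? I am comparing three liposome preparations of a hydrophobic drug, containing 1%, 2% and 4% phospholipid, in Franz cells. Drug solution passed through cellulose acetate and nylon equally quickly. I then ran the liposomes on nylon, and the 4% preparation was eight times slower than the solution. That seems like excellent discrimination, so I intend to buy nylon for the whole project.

Hold the order, because the nylon itself could be creating that eightfold gap. Vesicles may associate with a membrane to an extent that depends on their composition, which a solution cannot reveal.

Run all three preparations and the solution on both materials, with equal pore sizes and about six cells each, for eight hours. The 4% preparation is the one you can least afford to skip.

Plot cumulative release per area, corrected for sampling, against the square root of time. Take the slope of the straight portion as the rate and square its horizontal intercept for the lag. Afterward, cut up the membranes, sonicate them in ethanol for 15 minutes and assay the extracts.

Divide each preparation's nylon rate by its cellulose acetate rate and attach a confidence interval. A ratio that drifts with lipid content beyond scatter means a membrane is shaping your results. Drop a material that is slower, lags longer and holds more drug. Before buying the other, check its receptor samples for lipid, since escaping vesicles would exaggerate release.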